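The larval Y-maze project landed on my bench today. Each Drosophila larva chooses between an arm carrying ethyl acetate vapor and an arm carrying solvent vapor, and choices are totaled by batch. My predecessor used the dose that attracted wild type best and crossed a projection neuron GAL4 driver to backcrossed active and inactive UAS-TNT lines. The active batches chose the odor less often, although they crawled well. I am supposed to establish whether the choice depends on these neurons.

What would the active line do with no driver? Nothing in these files tells me. That strain can apparently blunt attraction by itself, even at a dose where wild type has reached its maximum. Leaky expression and an insertion effect are both possible, though unproven. The inactive line cannot leak active protein, backcrossing keeps the insertion, and good crawling says little about smell. For now I can report only a genotype difference. The evidence for this artifact comes from a single odorant and assay, so I have to measure it in the maze.

First, I will repeat both driver crosses and also cross each TNT line to our background strain.

Second, I will take the three controls through a concentration series. I want the lowest dose at which all three show strong, similar attraction, above all the driverless active larvae. If they already behave normally at the old dose, it can stay. I will commit to the dose before any new silenced larvae enter the maze.

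Third, I will interleave all four genotypes in the same sessions. Plate assays use about 20 groups of 50 larvae per genotype, which gives me a starting target. Each batch gets one index, (odor choices − solvent choices)/(odor choices + solvent choices).

Fourth, I will run a two-way ANOVA on driver presence and TNT form. Post-hoc tests must separate silenced larvae from both driver with inactive TNT and active TNT alone. My estimate, with a confidence interval, will be (driver with active − driver with inactive) − (active alone − inactive alone). If the active line does just as badly without the driver, I have no case for these neurons.

Finally, I will confirm that active TNT under an unrelated driver spares attraction, and try a manipulation that avoids TNT if we can. My claim will name the concentration, because another dose might recruit another pathway.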